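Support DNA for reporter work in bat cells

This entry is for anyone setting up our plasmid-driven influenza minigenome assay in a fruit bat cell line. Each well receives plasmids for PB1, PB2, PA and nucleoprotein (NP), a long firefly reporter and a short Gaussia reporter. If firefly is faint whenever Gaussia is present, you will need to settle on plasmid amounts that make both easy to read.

1. Prepare three mixes: baseline (50 ng of each support plasmid per 96-well-plate well), extra PB1, PB2 and PA, and the same extra polymerase plus extra NP. In HEK 293T cells with WSN NP-segment untranslated regions, extra polymerase alone lowers raw expression, especially firefly, while moving the normalised ratio towards balance. Raising all four increases firefly. Bat cells are untested, so allow for the same mismatch.
2. Equalise total DNA with pUC18, so that DNA load does not confound the comparison.
3. Transfect 50 ng of each reporter, singly and together, in four replicate wells per condition. The single wells show expression without competition.
4. Read at 24 hours, and divide the co-transfection firefly/Gaussia ratio by the single-transfection ratio. This measures balance, which can improve as every signal falls.
5. Compare all four raw signals with baseline. Count a higher ratio as recovery only if co-transfected firefly rises.
6. Adopt the mix with the highest raw firefly in co-transfected wells. Expect polymerase plus NP to be the likeliest winner, and use it if it is, whichever mix has the best ratio.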